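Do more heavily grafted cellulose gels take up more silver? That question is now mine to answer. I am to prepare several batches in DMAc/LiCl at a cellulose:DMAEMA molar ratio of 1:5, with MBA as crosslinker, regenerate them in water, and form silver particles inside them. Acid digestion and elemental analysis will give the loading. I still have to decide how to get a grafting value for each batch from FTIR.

Ordinarily I would dry a piece of washed gel and divide its 1724 cm⁻¹ ester band by the 897 cm⁻¹ cellulose band, but that would overstate grafting by an order of magnitude or more. This reaction makes free PDMAEMA microgel, which comes down with the cellulose and contributes the bulk of the ester absorption. Longer soaking does not cure it. I could end up with a convincing correlation that says nothing about grafts.

My grafting samples must therefore come from the liquid reaction mixture. Each needs a fivefold dilution in DMAc/LiCl, 10 minutes at 1,448 × g, and filtration of the supernatant through a 10–16 µm sinter. Only afterwards can I add water, wash and dry the solid, and take its spectrum.

Nobody has established that the polymer left at that stage is bonded. To gauge how much simply slips through, I will treat a blend of cellulose solution and separately polymerized DMAEMA/MBA the same way. I will then compare silver loading with both the separated ratios and the whole-gel ratios, using the latter only for total PDMAEMA.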